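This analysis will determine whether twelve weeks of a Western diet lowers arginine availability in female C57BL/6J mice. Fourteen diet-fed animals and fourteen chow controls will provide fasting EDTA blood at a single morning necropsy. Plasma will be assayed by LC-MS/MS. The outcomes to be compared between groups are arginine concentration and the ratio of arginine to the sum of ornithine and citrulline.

Customarily, tubes wait on ice until necropsy ends, but two hours there can leave arginine below 20 µM and ornithine above 150 µM despite clean collection. This distortion, probably caused by arginase, could dwarf the dietary effect.

We will therefore centrifuge every sample immediately, quick-freeze its plasma for −80°C storage, and document draw-to-freeze times. Because evidence for the artifact is preliminary, any proposed delay will first be tested against immediate separation using split blood from both groups. Delayed samples will enter the analysis only if that shift is small relative to the expected dietary difference.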